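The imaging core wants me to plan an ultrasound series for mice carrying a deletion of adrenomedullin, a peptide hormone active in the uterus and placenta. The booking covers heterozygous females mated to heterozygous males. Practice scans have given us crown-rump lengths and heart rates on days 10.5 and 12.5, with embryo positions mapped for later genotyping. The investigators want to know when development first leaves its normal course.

Each scan records several embryos inside one mother, all dependent on her uterus and circulation. Here she lacks one copy of a hormone gene, and some placentas lack both. If that slows everyone, using the wild-type embryos as my growth chart could put the onset too late or conceal it altogether. Better image resolution cannot recover a difference that has canceled out.

I will book wild-type × wild-type pregnancies from the same colony into the same sessions, matching maternal age, parity, anesthesia and temperature. Their embryos will form a separate reference group.

For each day, I will subtract wild-type littermates from nulls, then subtract the reference group from wild-type littermates. The first difference reflects embryonic genotype, the second reflects the cross, and their sum measures the overall change. My models will allow for sex, litter size and clustering by litter. Replication between crosses comes from dams, however many images I take.

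I cannot assume the littermates are affected in this line. Close agreement between the wild-type groups, with a narrow interval, would justify using littermates for that measurement.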